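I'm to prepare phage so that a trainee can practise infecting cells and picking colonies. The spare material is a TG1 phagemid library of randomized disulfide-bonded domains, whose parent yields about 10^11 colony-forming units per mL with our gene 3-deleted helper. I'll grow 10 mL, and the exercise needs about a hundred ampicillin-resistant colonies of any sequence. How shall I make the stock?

This is a mixed culture open to its own particles, so damaging members might spread and depress production. Superinfected libraries can end up several logs below their parent, possibly for that reason. For panning, that could justify moving the DNA into F-negative cells with resident helper.

The drop may well happen here, but it only hurts if I need abundance or diversity. Even a 100,000-fold loss would leave 10^6 units per mL, enough for a thousand colonies from one microlitre, and it makes no difference which clones survive. I'll superinfect the TG1 at mid-log, grow it overnight, and give the trainee the filtered supernatant to dilute.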